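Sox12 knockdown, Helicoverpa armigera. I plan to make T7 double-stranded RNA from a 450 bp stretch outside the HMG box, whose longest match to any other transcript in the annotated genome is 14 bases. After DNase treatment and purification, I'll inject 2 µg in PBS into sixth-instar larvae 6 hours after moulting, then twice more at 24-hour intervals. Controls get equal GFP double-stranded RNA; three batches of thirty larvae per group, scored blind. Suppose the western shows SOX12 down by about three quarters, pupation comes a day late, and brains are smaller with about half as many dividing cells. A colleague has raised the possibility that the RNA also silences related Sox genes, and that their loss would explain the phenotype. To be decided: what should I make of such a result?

Dicer cuts long double-stranded RNA into pieces of about 21 nucleotides, and efficient cleavage of another transcript generally requires pairing over most of that length. The longest match here is 14 bases, and the conserved HMG box is excluded. A match that short is expected by chance between 450 bases and tens of millions of transcript bases. Shorter seed matches can cause weak repression, but the pool contains many different small RNAs, diluting each seed while all act on Sox12. Substantial silencing of a related Sox gene is therefore unlikely.

Dose is the next consideration. Two micrograms is roughly 7 pmol, or four trillion molecules, per injection. Lepidopteran haemolymph can degrade such RNA within hours, but the three-quarter fall in protein shows that enough survived where the western sampled. Any saturation of the silencing machinery, immune response or injection injury should be shared by the equal GFP dose.

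Timing could contribute to the brain result, since larvae of equal age may be up to a day apart in development. For this to explain everything, normal brain division would need to change about twofold over that interval. That is possible near pupation if sampling is by age, so brains are best compared at a shared landmark such as wandering. This bears on how Sox12 loss produces the phenotype, without implicating another gene.

The result should be read as a Sox12-specific knockdown phenotype, supporting a requirement for normal pupation timing, brain growth and cell division. The colleague's explanation is poorly supported by the sequence comparison. A second, non-overlapping RNA would be ordinary confirmation and should reproduce the effect. Because injection acts throughout the body, whether SOX12 works within the dividing cells or through growth and hormonal signals remains open.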